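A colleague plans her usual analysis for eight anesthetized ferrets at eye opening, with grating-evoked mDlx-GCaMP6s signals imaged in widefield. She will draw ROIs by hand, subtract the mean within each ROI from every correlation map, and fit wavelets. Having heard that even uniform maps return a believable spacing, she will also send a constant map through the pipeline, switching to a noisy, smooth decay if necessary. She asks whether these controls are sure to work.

The mean subtraction is what needs attention. A constant minus its own mean is zero, so her uniform map will vanish before it reaches the wavelets, and any wavelength returned will be uninformative.

Where it survives preprocessing, the constant map is a sound control for this preparation. It exposes the spurious value of about 0.9 mm whether the cause is the ROI itself, as seems likely, or a bias toward long wavelengths. Her fallback is the right thing to try first, but it does not carry the same assurance.

She should generate a nonperiodic decay around each seed inside each animal's ROI, add noise matched to that animal's data, and process it identically. She can then compare real and synthetic wavelengths in a paired test, giving both and the confidence interval of their difference. She also needs to see repeating patches in broadly filtered real maps. A match would leave spacing unresolved without showing that columns are missing.

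My recommendation is to proceed with the decay, describe it as a provisional substitute, and withhold any spacing unless the maps are both patchy and distinguishable from it.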